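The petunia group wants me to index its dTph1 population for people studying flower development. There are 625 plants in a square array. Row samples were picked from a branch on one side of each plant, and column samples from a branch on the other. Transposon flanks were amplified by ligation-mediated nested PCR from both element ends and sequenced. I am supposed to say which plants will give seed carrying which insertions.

What would make me believe a site? Two flanks and a large count sound persuasive, but both depend on how well those particular junctions amplify. A modest handicap per cycle becomes enormous by the end, so a true insertion may be faint or have only one visible flank. The same handicap applies in every pool, though. I should compare each site with itself across the two branches, which a late somatic jump should not span.

I will validate the transposon bases past the primer, then bring both orientations to one coordinate. This element duplicates eight bases, so reverse starts move seven left. Next I sum the ends, allowing zeros, and multiply by mean pool total over that pool's total. Background in unrelated pools sets a low floor. Passing it in exactly one row and one column earns a call, even with unequal counts. Single-axis sites are probably somatic.

I cannot assume maize experience gives the size of the bias here. I will measure it among two-axis calls and genotype seedlings, including some from weak and one-flanked sites.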